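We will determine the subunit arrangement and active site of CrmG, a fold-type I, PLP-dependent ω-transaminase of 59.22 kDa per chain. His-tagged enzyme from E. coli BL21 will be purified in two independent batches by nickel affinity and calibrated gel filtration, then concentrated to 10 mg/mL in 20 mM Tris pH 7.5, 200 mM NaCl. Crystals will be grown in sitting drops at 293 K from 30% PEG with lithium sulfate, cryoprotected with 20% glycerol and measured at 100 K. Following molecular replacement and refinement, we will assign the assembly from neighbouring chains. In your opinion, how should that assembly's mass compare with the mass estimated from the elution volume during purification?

Your two measurements respond to different things. Elution volume reports the hydrodynamic size of the species in dilute solution, whereas the crystal shows every contact made at very high concentration. In fold-type I transaminases, each PLP site is completed by residues from a second chain, so the starting expectation is an intimate dimer with two shared active sites.

Could packing suggest an assembly that does not exist in solution? Even a monomer has crystal neighbours, but these usually meet through small patches of a few hundred square ångströms. A functional dimer of this family should bury roughly several thousand per chain, with a partner loop helping to bind the PLP phosphate. Those cases are easy to distinguish, provided you include symmetry mates, since the asymmetric unit could hold one, two or four chains.

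Could a real dimer come apart on the column? Some ω-transaminases dissociate when they lose PLP, and your buffer contains none. If the dimer were absent in solution, you would see a peak near 60 kDa, while partial dissociation would give an intermediate, trailing or second peak that changes with loading. That requires a dissociation constant approaching the column concentration, probably micromolar to tens of micromolar in a preparative run. Such weak association is possible, but less likely with so extensive an interface in this mild buffer. Shape or resin interactions would likewise need to halve the apparent mass to mimic a monomer, whereas a compact protein in 200 mM NaCl usually deviates by roughly 10 to 20%.

I therefore expect the masses to agree within the accuracy of gel filtration. The crystal should show a homodimer of about 118 kDa, plus the tags if they are not already counted, and the elution volume should correspond to roughly 100 to 140 kDa.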